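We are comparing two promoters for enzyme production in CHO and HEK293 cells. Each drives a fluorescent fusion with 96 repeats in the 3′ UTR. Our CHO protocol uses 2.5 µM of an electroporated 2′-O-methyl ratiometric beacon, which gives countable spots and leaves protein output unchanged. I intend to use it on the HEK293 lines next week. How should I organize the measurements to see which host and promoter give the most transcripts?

Choose the dose separately for every line. These beacons can increase their target's mRNA and protein in one host while leaving another unaffected, so a response to the probe could pass for a better host. Your CHO result does not clear HEK293.

1. Electroporate each line across 0.05-5 µM. Fix after 5 hours and stain the coding region by single-molecule FISH.

2. Identify spots independently in both channels in three dimensions. Plot matched/FISH spots against dose, and check matched/beacon spots for spurious signal. Two-color FISH shows the best agreement you can expect.

3. In parallel cultures, run RT-qPCR and flow cytometry at counting time and 24 hours, against mock-electroporated cells. Give this priority, because spot matching cannot tell whether the probe added transcripts.

4. Take the lowest dose on the plateau with unaltered expression, and count 30 minutes to 5 hours after loading.

Expect 0.4-0.8 µM to suffice, with risk appearing from roughly 1.6 µM. Evidence for those boundaries is limited, so let step 3 decide.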